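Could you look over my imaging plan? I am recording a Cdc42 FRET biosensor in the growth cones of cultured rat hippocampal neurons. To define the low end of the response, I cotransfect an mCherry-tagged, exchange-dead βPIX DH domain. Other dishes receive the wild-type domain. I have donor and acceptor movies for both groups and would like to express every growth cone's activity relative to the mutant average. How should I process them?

First, image neurons expressing mCherry alone and make them your reference, because the mutant may sit above resting activity. Non-muscle myosin II restrains Dbl-family GEFs by binding their DH domains. Your fragment needs no catalytic activity to compete for that inhibitor, and the endogenous GEFs it releases could activate Cdc42. Findings vary between laboratories, so test this in your cultures as follows.

1. Correct for background and bleed-through, including any from mCherry. Calculate FRET/donor for each growth cone and divide by the same day's mCherry-only mean.
2. Compare the fragments at similar red fluorescence, with identical growth factor exposure. A comparable rise in both suggests a mechanism other than their own exchange activity.
3. In sister dishes, run proximity ligation for myosin IIB and endogenous βPIX, choosing a βPIX epitope absent from the fragment. Competition predicts fewer spots, although Cdc42 activation can itself separate the pair.
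4. As an independent release control, apply 50 µM blebbistatin for 30–60 minutes in the dark before fixation. Expect to lose roughly half the ligation signal.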